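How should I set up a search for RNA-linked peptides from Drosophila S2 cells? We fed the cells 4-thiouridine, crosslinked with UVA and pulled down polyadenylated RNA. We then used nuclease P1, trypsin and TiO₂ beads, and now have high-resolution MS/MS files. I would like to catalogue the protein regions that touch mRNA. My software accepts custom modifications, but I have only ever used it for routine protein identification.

The setting that matters most is an adduct you would not predict from the enzyme. P1 generates 5′-monophosphates, but your most common species may be a single nucleotide with two phosphates. Without it, the search finishes normally and simply misses those peptides. Adding dinucleotides won't rescue them.

1. Define C9H12N2O11P2 (+385.9916 Da) and C9H11N2O8P (+306.0253 Da). These are the diphosphate and monophosphate, each after H₂S loss. Even a minimal search needs both.

2. Try a wider pilot. Include the monophosphate joined to C (+611.0666), U (+612.0506), A (+635.0778) or G (+651.0727), plus versions with additional HPO₃ (+79.9663) or retained H₂S (+33.9877). Drop candidates without convincing spectra, because they add false hits.

3. Make the adducts cleavable. Fragments might keep everything, a phosphate-loss product, only the base (+94.0167), or nothing. Use whichever combination yields the most spectrum matches at 1% FDR.

4. Let any amino acid carry the crosslink, and allow two or more missed cleavages. Most of your linked peptides will contain a skipped site, as will nearly all those linked through lysine or arginine.

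5. Switch protein phosphorylation off in this search. A phosphopeptide with the monophosphate weighs exactly what the plain peptide with the diphosphate does, so look for several ions showing that Ser, Thr and Tyr are free of phosphate.

6. Give a parallel sample lambda phosphatase, which strips proteins but works poorly on nucleotides. Search ordinary phosphopeptides separately to confirm that most have gone. The diphosphate should stay on top, indicating a nucleotide-bound phosphate. If it vanishes too, suspect phosphopeptides. Individual sites still need their own fragment evidence.

Support for this adduct's dominance is limited to yeast in one laboratory, and its origin is uncertain, so check the proportions in your fly data. Recheck if you change nuclease or enrichment, or add a phosphatase that attacks nucleotides. Unlabelled RNA irradiated at 254 nm needs a different list.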